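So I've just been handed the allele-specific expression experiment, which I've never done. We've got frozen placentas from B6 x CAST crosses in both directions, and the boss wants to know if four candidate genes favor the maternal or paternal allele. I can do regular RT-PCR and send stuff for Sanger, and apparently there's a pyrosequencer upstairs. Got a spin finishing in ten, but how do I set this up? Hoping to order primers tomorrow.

Use RT-PCR followed by pyrosequencing, which can quantify partial biases. Sanger is a fine fallback for nearly monoallelic expression.

Today, find two exonic B6/CAST SNPs per gene in the Mouse Genomes Project data, and ask upstairs for help with their design software. Each assay needs a sequencing primer and two PCR primers, one biotinylated, giving a 100 to 200 bp product. Keep all primers off strain variants.

Start with four to six stage-matched placentas per direction, using DNase-treated RNA and no-RT controls. Keep amplicons within one exon so F1 fetal DNA can be your 50:50 control. If the favored strain switches between crosses, the bias is parental. Otherwise, it's a strain effect.

Maternal tissue mimics maternal bias, so trim off the decidua and include a paternally expressed gene such as Peg10 as an imprinting control.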